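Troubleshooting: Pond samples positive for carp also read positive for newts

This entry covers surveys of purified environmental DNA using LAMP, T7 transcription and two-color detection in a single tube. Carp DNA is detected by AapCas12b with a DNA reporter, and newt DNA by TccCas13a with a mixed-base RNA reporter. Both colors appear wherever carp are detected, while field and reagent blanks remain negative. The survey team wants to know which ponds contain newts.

The carp enzyme may be producing both colors. Although usually treated as a DNA cutter, target-bound AapCas12b can also degrade mixed-base RNA reporters. Negative blanks do not exclude this, as they contain nothing to activate it. The effect has not appeared in every laboratory, so diagnose it before rebuilding the assay.

1. Add abundant synthetic carp target alone to the assay, with and without TccCas13a, alongside matching no-target tubes. A carp-dependent newt signal that survives removal of TccCas13a implicates Cas12b. If the newt channel stays dark, keep the design.
2. If Cas12b is responsible, detect newts with HheCas13a and poly(U), which escapes AapCas12b cleavage, and use poly(T) DNA for carp. Limit TccCas13a to internal-control duty. Fresh reagents will not help, and BrCas12b cuts RNA too.
3. Screen newt primers and guides, and proceed only if HheCas13a gives a usable single-tube signal.
4. Confirm that carp alone now leaves the newt channel at baseline. Separately validate trace newt DNA against a large excess of carp DNA, then rerun the pond extracts.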